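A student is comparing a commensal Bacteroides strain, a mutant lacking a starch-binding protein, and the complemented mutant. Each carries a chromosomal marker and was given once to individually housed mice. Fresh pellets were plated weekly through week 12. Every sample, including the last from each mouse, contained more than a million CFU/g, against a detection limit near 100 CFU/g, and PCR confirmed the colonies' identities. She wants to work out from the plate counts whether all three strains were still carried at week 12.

Begin with how a colony arises. A pellet of mass m containing C CFU/g is suspended in volume V. After dilution by a factor D, a plated volume v yields about N = C × m × v ÷ (V × D) colonies. Rearranging gives C = N × D × V ÷ (v × m), and setting N to one gives the detection limit.

C describes only the bacteria leaving the animal. The inference therefore runs one way: sustained shedding requires carriage, but carriage need not produce detectable shedding. When pellets turn negative, even for weeks, a population may remain inside. Settling that requires plating separate gut segments at necropsy.

Here, however, no pellet was negative. Every final count exceeds the limit roughly ten thousandfold or more, twelve weeks after a single dose, and colony identity is confirmed. There is no apparent disappearance to investigate.

She should calculate fecal CFU/g as usual, tabulate loads and positive fractions by strain, and report that all three were carried at week 12. Answering her question requires no necropsy.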